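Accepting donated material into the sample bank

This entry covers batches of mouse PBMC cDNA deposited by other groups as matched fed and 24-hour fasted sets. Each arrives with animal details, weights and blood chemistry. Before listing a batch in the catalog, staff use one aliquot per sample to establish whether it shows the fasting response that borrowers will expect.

1. Assay Srebf1, Insig1 and Scd1 by qPCR, because low insulin suppresses SREBP-1 activity.
2. Accept batches whose records support fasting and whose normalized expression falls for all three genes. Judge the whole batch, since low starting expression can limit individual decreases.
3. Never reject material for flat Cpt1a or Slc25a20, or reduced Plin2. The induction of these PPARα targets in human PBMCs does not carry over to mice.
4. Check this rule on trusted samples from comparable animals before enforcing it, because laboratories report inconsistent results.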